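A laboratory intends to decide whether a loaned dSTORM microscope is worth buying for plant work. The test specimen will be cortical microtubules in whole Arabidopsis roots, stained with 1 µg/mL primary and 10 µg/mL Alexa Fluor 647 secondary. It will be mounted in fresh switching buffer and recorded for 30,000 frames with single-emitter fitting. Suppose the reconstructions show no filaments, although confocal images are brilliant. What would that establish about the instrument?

Notice that the specimen is vouched for by a method that sums light, but used in one that must separate it into individual flashes. Heavy labeling helps the first and can disable the second. Since some labels are on at any instant, a large population produces overlapping spots, and a thick sample adds a luminous background.

The root supplies both crowded bundles and depth, as its walls prevent illumination from being confined to a thin layer. The test is thus biased against the microscope, and a sound instrument could be sent back.

The failure would establish little, because 1-10 µg/mL secondary can by itself prevent reconstruction in whole roots. Published experience is inconsistent, so the laboratory should test this explanation directly. It should keep the primary fixed and prepare further roots at 0.02, 0.04, 0.1 and 0.4 µg/mL secondary. If excess dye is responsible, haze should recede and filaments emerge, probably around 0.04-0.1 µg/mL. The instrument should be judged on the slide with the best localization precision and still-continuous filaments.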